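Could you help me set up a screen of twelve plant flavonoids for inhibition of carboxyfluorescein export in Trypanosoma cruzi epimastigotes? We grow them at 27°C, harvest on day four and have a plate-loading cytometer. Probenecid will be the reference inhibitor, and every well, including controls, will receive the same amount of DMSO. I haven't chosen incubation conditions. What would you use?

Solvent effects are the first worry in most screens, but matched DMSO takes care of that comparison.

What needs thought is that a hit is defined by its distance from an uninhibited control. When the control reaction is sluggish, even a complete block makes a small difference, and a partial one disappears. Nothing guarantees that conditions chosen for keeping cells will give a wide gap.

Here the gap is extra retained dye. At 27°C, moderate inhibitors move fewer than a fifth of epimastigotes into the bright gate, so you could discard useful flavonoids as inactive. At 37°C, probenecid and indomethacin move roughly half. Faster export from the controls is probably responsible, although loading may also change.

So screen at 37°C, with a parallel 27°C plate to describe activity at insect temperature. Load a million cells in RPMI with 5 µM carboxyfluorescein diacetate for 30 minutes, spin, and give them 30 minutes in prewarmed dye-free medium, with compound present in both stages. Read them from cold PBS. Use about 7.5 mM probenecid as your reference, set each plate's gate at its own control's 95th percentile, and check viability with every compound at 37°C.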